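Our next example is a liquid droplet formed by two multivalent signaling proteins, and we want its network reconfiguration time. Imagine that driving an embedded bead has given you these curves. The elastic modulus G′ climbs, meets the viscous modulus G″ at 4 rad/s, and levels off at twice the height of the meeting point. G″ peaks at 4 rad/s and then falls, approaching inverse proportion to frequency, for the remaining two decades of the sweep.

Every relaxation mode adds its own contribution to both moduli. When a fast conformational mode has over roughly a quarter of the network mode's viscosity, the crossing shifts toward the fast motion, and you need a two-mode fit to recover the slow time. But look at G″ here. It peaks right at the crossing and keeps falling, with no shoulder or upturn. That is how a single Maxwell mode behaves, so the ordinary reading holds. Invert 4 rad/s and report a reconfiguration time of 0.25 seconds.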